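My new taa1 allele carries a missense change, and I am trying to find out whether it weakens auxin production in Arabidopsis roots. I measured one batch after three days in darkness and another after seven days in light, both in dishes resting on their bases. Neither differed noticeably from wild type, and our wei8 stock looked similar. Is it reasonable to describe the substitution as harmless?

The severity of a weak auxin defect depends heavily on plate orientation and the sequence of darkness and light. Both treatments you chose leave wei8 roots near normal length, so neither can clear your allele.

Put the missense line, wei8 and wild type side by side on fresh replicate plates. Once germination has been induced, give the same seedlings three dark days and then four continuously lit days, with the plates standing vertically all week. Upright growth matters greatly, because it takes wei8 beyond shortened roots to marked loss of direction and meristem breakdown.

From photographs, divide each root's net downward reach by its full length. Values below those of wild type indicate poorer downward growth. Then count degenerated meristems in confocal images after propidium iodide staining.

How consistently wei8 responds is poorly established, so score it first and adjust orientation and lighting if it resembles wild type. If your allele shows defects, follow up with rescue or auxin measurement. If only wei8 does, report that you detected no root defect under these conditions.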